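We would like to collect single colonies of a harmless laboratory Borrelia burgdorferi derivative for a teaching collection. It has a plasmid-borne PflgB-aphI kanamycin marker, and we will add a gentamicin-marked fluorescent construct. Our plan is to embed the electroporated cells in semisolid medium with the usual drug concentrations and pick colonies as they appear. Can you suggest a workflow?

Colonies arise from any cell the drugs fail to stop, transformed or not. In liquid, noninfectious B31 with that plasmid-borne cassette grows at the standard 40 µg/mL gentamicin and needs about 80, four times the usual inhibitory dose. If that tolerance carries over to semisolid medium, some of your colonies could be plain parent. Before changing anything, plate the parent on twofold steps from 10 to 320 µg/mL, matching your planned density and incubation. Keep 40 if it prevents colonies, and otherwise try an inhibitory dose of 80 or more. Include no-DNA plates, and bank only PCR-confirmed picks.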